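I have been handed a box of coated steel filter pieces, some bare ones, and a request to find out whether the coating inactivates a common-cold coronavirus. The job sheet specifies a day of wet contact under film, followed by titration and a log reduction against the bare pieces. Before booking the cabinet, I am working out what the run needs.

Above all, I need three sterile plastic dishes, inoculated, covered, incubated and recovered exactly like the specimens. Steel filter alone can remove several logs of recoverable coronavirus in a wet day, so a good coating could score zero against it. Plastic minus bare steel, in mean log titre, will show me what the metal does beyond natural decay.

If that gap is large, I will retest with uncovered drops dried for about three hours. Only once steel tracks plastic will I credit the bare-minus-coated difference to the coating.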